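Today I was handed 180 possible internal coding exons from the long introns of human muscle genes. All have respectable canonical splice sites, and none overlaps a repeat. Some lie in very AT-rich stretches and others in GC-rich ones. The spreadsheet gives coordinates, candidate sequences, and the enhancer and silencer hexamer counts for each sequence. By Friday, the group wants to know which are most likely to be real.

These counts all stop at the candidate's edges, although the backgrounds vary widely. A low silencer count could simply describe the whole region. I need to see whether each candidate stands apart locally, as real exons commonly do and most pseudo-exons don't.

I'll pull 100 nucleotides from each adjoining intron, drop the splice signals, and replace counts with fractions of positions covered. For each list, my score will be (candidate − flanks) / max(candidate, flanks). I'll put enhancer excess and silencer deficit at the top, expecting the larger improvement from silencers.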